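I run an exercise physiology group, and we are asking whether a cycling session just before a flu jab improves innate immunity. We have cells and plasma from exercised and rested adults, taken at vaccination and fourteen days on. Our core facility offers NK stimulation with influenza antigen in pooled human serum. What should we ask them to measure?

The customary CD107a and CD25 readouts barely register vaccination in fixed serum, whose antibodies already induce both. CD25 needs IgG and type I interferon, without evident IL-2 dependence.

Request IFN-γ instead, comparing visits in one serum lot with and without protein G depletion, grouped by cytomegalovirus serostatus. Separately, request CD107a on baseline cells with each person's before and after plasma, analyzed by vaccine type. Intramuscular jabs can increase it, though decreases occur. Experience varies between labs, so verify both vaccine effects in rested participants before judging exercise.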